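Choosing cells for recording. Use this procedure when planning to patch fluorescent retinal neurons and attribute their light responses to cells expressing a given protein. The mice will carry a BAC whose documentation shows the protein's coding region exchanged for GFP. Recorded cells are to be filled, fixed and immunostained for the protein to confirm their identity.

Staining each recorded cell seems conclusive, but a retained native fragment can make a GFP fusion that the antibody detects. Lhx4::EGFP shows this artifact, so check other lines.

1. Sequence the junction, comparing retained residues with the immunogen, because documentation can omit them.
2. Stain transgenic and nontransgenic tissue together without anti-GFP to reveal reporter-dependent signal.
3. Meanwhile, compare GFP and nontransgenic protein staining against an independent cell-type marker, which tests populations only.
4. To identify individual cells, try an antibody against a region the reporter lacks.

Until identity is verified, attribute responses to GFP-positive cells.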